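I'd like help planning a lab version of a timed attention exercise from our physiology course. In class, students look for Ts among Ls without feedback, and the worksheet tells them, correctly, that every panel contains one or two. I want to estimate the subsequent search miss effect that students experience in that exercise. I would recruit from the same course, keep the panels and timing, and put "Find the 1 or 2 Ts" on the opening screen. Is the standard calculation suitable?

Keep your opening screen as written, and use the standard calculation. It gives participants the same knowledge that students have in class.

Trouble arises when scores are compared between people promised a target and people told that a panel might be empty. The promised group finds more lone targets and about as many pairs, so its larger score can be mistaken for poorer second-target detection. Your worksheet already guarantees a target. Whatever persistence or readiness to click goes with that guarantee is part of the exercise you want to describe.

Mix the easy-only, hard-only and two-target panels as they are mixed in class. For each student, calculate the hit rate for easy Ts alone, the hit rate for hard Ts alone, and the proportion of pairs fully found. Multiply the first two and subtract the third. Average that difference across students and give a confidence interval.

Include the three rates and the instruction in your write-up, and present the result as your estimate for the classroom exercise.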